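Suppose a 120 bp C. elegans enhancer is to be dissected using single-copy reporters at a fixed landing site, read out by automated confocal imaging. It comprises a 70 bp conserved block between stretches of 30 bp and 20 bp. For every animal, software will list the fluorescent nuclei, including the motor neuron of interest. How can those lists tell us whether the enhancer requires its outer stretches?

Most people would first image the conserved block alone and, on seeing the motor neuron, declare the rest unnecessary. To see why that falls short, consider what generates the signal.

Write labeling frequency as F(U, D, s, j). Here U and D are the upstream and downstream flanks, s is the distance from core to promoter, and j stands for the vector junctions. Hold core, promoter, orientation and landing site fixed.

The intact element gives F(U, D, s, j). The bare core gives F(none, none, s′, j′). Deletion thus changes spacing and junctions together with flank content, and continued labeling cannot show that U and D were irrelevant in the original arrangement.

Equal-length substitution gives F(U*, D*, s, j*), where stars mark replacement sequence and its joins. The core now stays in position, away from the vector. This is a different test, and nothing forces it to give the same answer.

For twk-16, the answers do differ. The core labels DVA faintly, plus many other neurons, while substituting one or both flanks extinguishes the reporter. Spacing, a new junction and a differently controlled core activity are all candidate explanations. The evidence is limited to that enhancer, with one promoter and one replacement per flank, so check for the effect in this design as follows.

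1. Take the shortest fragment retaining specificity as the reference, here assumed to be 120 bp.
2. Construct the 70 bp core and three 120 bp variants, replacing the 30 bp, the 20 bp and both. Preserve base composition.
3. Recover at least three independent insertions each, without selecting on reporter fluorescence.
4. For each line, calculate F as animals labeled divided by animals imaged, once for the target and once for other cells.
5. Accept departures from the reference only when they exceed the spread among lines.

When all constructs agree with the reference, use the core in this reporter. When deletion and substitution impair it alike, retain the flanks. When the two diverge, make the intact element the basis of further mapping.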